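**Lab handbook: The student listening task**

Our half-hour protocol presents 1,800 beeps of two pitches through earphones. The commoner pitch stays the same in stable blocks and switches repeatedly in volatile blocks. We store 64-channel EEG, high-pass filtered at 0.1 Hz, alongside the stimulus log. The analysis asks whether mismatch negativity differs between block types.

1. Label pitch changes after at least two identical beeps as deviants in every block. The customary five leaves about 55 per block type, which can reveal mismatch yet miss its smaller modulation in lightly filtered data.
2. Use each run's third beep as the standard, because this keeps minimum histories and counts comparable.
3. Count the retained trials, because precision depends on them. Doubling them cuts error by about 30%.
4. Prespecify two as primary, and compare estimates and confidence intervals with five, because support comes from only one paradigm.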